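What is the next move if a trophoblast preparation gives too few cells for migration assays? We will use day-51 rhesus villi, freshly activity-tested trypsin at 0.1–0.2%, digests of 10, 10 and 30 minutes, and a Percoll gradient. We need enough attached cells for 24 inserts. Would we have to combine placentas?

Best answer: Many would blame stale enzyme, but your activity test rules that out.

Notice instead that some starting material never enters your sample. When cells are unevenly distributed, omitting one part changes both their number and their mix. A retina that loses its sparse border in dissection gives too low a cell total and too high a density. Your omitted part is the settled tissue after the last digest, so you could request more placentas while discarding most of the usable cells.

With these villi, digests 4–8 supply far more trophoblasts than 1–3, and they attach better. Prolonged digestion brings little stromal contamination once the cells have been through Percoll and plating. Keep going for five more half-hour rounds in 0.2% trypsin, shaking at 37 °C and adding serum to 10% to each collection. Filter and purify this late pool alone, then confirm at 24 hours that at least 90% of cells are cytokeratin 7-positive and vimentin-negative.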